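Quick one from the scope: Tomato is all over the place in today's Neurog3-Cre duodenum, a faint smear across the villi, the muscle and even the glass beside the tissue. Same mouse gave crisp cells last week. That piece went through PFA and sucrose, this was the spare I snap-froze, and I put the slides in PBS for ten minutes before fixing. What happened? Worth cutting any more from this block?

The Tomato leaked out. It's a soluble protein, so once freezing and thawing had ruptured the unfixed cells, the PBS spread it everywhere. Last week's PFA had locked it in place.

For imaging, cut more from the fixed piece. Anti-RFP won't rescue today's slides, since the protein has already moved.

If you need the spare, try one or two sections straight from the cryostat into 4% PFA for 15 minutes, with no drying or PBS first. Expect some blur, as leakage starts when the section thaws onto the glass. Failing that, thaw the block in 4% PFA overnight at 4°C, sink it in 30% sucrose and re-embed, accepting rougher morphology. Otherwise, keep it at −80°C for RNA.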